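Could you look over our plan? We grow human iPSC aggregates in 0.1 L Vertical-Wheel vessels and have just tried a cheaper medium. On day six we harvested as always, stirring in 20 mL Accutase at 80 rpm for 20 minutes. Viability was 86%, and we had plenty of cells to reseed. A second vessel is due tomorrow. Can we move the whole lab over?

Measure recovery first. After a medium change, stirred dissociation can lose one to two thirds of the cells with good viability, because lysed cells never get counted.

Tomorrow, withdraw 3 mL of fully suspended culture before settling. Pellet it and digest in 1 mL Accutase at 37°C for 20 minutes, flicking every five minutes and triturating only at the end. Divide the concentration by three and multiply by the remaining culture volume. Express your harvested total as a percentage of that number.

A shortfall at equal enzyme time suggests shear, though that explanation is unproven. Switch only when recovery matches your old medium's and growth and morphology hold for three passages.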